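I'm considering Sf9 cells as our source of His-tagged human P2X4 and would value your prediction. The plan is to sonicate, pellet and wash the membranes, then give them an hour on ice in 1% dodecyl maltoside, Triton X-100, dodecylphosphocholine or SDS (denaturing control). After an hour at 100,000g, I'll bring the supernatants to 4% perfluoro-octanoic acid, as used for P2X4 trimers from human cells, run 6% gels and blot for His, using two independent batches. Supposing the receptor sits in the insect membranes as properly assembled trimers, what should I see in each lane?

I start from a subunit of about 45 kDa, or roughly 50 to 55 kDa with the tag and the small glycans that insect cells add. That puts a trimer near 150 to 170 kDa, although its apparent size in perfluoro-octanoic acid will be approximate.

My first question is whether the detergents would separate the subunits, which are held together noncovalently. Dodecyl maltoside and Triton are mild, and since human-cell P2X4 trimers tolerate 4% perfluoro-octanoic acid, I see little reason for properly assembled insect-cell trimers to fall apart in it. Dodecylphosphocholine is harsher and could dissociate some, but an hour on ice limits that, and it would not affect the other lanes.

I also wonder about losing the control. SDS at 1% can crystallise on ice, especially with potassium present, and would then pellet in the spin. That could weaken the band, though it would hardly make denatured receptor look like a clean trimer. I would handle that sample at room temperature. Monomer will also run near the front of a 6% gel, so I would stop the run while the dye is still on it.

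I expect a predominant trimer band in the dodecyl maltoside and Triton lanes, perhaps with a little monomer and dimer. Dodecylphosphocholine should extract efficiently and probably show trimer too, though it is the likeliest of the three to give substantial monomer. SDS should give mainly monomer at roughly 50 to 55 kDa. That shift between the mild detergents and SDS, in both batches, would support using Sf9 cells.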